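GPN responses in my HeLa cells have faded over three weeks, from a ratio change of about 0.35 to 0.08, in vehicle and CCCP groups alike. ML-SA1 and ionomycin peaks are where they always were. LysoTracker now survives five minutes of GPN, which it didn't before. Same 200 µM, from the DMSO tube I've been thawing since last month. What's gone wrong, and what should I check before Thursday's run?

Your GPN stock has most likely degraded. LysoTracker surviving means the lysosomes are no longer being permeabilised, while normal ML-SA1 and ionomycin peaks show that the dye and microscope are fine. DMSO takes up water with repeated opening, which can hydrolyse or precipitate GPN.

Dissolve fresh powder in anhydrous DMSO at 100 to 200 mM, freeze single-use aliquots at −20 °C, and dilute into warm saline just before use. Before Thursday, compare old and new stocks at 200 µM on LysoTracker-loaded sister dishes, with a DMSO control. Working GPN should clear most puncta within a few minutes. Then check that one Fura-2 coverslip gives about 0.35 again.

If both stocks fail, suspect the powder or, less likely, reduced cathepsin C activity in the cells. Try 1 mM LLOMe for 10 to 20 minutes, since it needs the same enzyme. If it clears LysoTracker, replace the GPN, and if it also fails, thaw an earlier passage. Order or borrow a new vial today, and run only the ML-SA1 arm on Thursday if nothing passes.

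Exclude the affected GPN runs from your CCCP comparison, because the effective dose was drifting.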